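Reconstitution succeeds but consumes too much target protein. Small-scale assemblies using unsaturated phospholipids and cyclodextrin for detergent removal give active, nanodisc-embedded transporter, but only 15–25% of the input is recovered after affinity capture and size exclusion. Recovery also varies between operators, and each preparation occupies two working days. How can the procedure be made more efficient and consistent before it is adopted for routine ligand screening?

The most useful change is probably to make one large, validated batch and freeze single-use aliquots, so that screening no longer depends on repeated small assemblies. Small preparations lose disproportionately to resin, concentrators and columns, and 15 to 25% overall is not unusual. Snap-freeze with about 10% sucrose or glycerol, and confirm that activity and ligand affinity survive thawing.

Before scaling up, measure where the transporter goes. Run equivalent fractions of the input, post-assembly supernatant and pellet, affinity flow-through, eluate, stripped resin and SEC pool on one quantitative gel. A280 is misleading here because scaffold contributes. Having two operators do this with the same reagents should also expose the variable step.

Loss to the pellet or void indicates an assembly problem. Use about 10 scaffolds per transporter, screen lipid at 20% either side of the current ratio, and compare 1, 1.5 and 2 times the present cyclodextrin dose. Transporter in the flow-through calls for longer batch binding or more resin, and dilution first if the tag is MBP, since cyclodextrin competes with amylose. If it remains on the resin, use less resin and stronger elution. Loss after elution usually implicates the concentrator, so elute in a small volume and use low-binding tubes.

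If assembly is currently cold or lengthy, try prewarming for 5 minutes at 30 °C, adding the cyclodextrin at once, and chilling after 10 to 15 minutes. Even fluid lipids such as DOPC and DOPS form fewer, less uniform discs with cyclodextrin in the cold, probably because lipid exchange lags behind detergent capture. The gain for your transporter is uncertain, so check temperature and time on empty discs, then compare recovery and activity on one aliquot.

To save time, capture through a tag unique to the transporter. If the eluate is monodisperse by analytical SEC and has the same specific activity, replace preparative SEC with desalting. This should fit into one day. Wash thoroughly, because residual cyclodextrin binds hydrophobic ligands and distorts potency.

For consistency, use shared single-use lipid aliquots stored under argon, and fix the temperature (with a heat block), addition schedule and mixing. Standardise the protein concentration step too, since detergent carryover changes the cyclodextrin requirement. Accept batches on recovery, SEC profile and reference ligand affinity.

If recovery stays low, try assembly with the transporter bound to affinity resin, which merges reconstitution, capture and empty disc removal.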